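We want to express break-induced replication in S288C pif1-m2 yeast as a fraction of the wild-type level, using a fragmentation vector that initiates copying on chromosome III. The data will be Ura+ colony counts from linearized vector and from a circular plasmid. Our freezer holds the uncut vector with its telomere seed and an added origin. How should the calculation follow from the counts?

Vector colonies reflect uptake × repair success, and circle colonies reflect uptake × plasmid establishment. Dividing leaves repair success / establishment. The last term cancels between strains only if it is the same in both.

Your circle breaks that condition, because it can give no pif1-m2 transformants despite needing no repair. Seed-free pRS416 does transform this mutant. Changing plasmids changes the denominator, however, so old wild-type values no longer apply.

Transform each strain in parallel with 100 ng of linearized vector or pRS416. Calculate vector colonies / pRS416 colonies, and divide the mutant's result by the newly measured wild type's.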